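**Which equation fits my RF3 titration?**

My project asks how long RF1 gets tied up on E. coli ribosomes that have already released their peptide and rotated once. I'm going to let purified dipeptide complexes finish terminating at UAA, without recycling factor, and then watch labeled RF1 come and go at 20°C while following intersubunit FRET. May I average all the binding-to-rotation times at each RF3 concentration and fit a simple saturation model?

Yes, that is the right analysis. The half-minute wait seen with short peptides at 20°C belongs to a ribosome's first termination, and it causes trouble when people use rebindings to estimate that event. Your ribosomes will be past that point, and rebinding is exactly what you are asking about.

Titrate RF3 from 0 to 200 nM. At each concentration, average the intervals from RF1 arrival to rotation, and then fit:

τ = (K + [RF3]) / (k0·K + k3·[RF3])

Here k0 is the rotation rate without RF3, k3 is the rate with RF3 bound, and K is its dissociation constant. The curve starts at 1/k0 and falls toward 1/k3, which should be around a third of a second at your temperature. You need no term for an initial delay or for peptide release.

For the total time that RF1 is occupied, also measure from rotation to loss of the RF1 signal and add that interval. Go ahead and pool the events at each concentration.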